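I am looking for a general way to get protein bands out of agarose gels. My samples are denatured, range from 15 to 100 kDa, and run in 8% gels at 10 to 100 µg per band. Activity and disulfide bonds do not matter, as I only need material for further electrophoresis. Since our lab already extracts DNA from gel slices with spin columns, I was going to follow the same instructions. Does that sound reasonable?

Keep the columns but change the chemistry. The DNA instructions give poor protein yields, apparently because bound protein fails to come off. The change that counts most is including about 1% fresh β-mercaptoethanol or DTT ahead of the heating step. Even 2% DTT in the eluent is no substitute. Heat-driven oxidation is the suspected cause, although that is inferred from limited evidence.

Mix one volume of gel with ten of 7.5 M NaI and four of 3.75 M NaCl, for 5 M and 1 M respectively. This leaves your agarose near 0.5%, and it should stay below 0.8%. Put in the reductant, and lower the pH to slightly below 5, which somewhat improves capture under 25 kDa. Heat just enough to dissolve the slice, and load in portions. Use absolute ethanol for the rinse, followed by 0.1% SDS in 20 mM Tris, pH 8, for elution. Water alone will fail.

On your first attempt, run equal proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE. Protein in the flow-through calls for more salt or lower pH. If it is absent from all three collected fractions, check your reductant and eluent.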